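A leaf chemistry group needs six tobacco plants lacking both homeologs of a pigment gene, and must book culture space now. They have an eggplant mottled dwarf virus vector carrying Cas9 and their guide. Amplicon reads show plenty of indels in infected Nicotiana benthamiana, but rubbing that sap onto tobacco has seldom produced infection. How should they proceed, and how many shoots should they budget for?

The failed sap inoculations matter most, because every later yield depends on getting virus into tobacco. A graft supplies the route.

Leaf editing is indel reads divided by total reads, so it rises with the share of cells infected. Source-sink reasoning suggests putting tobacco on top to import virus. Yet tobacco edits roughly three times better as the rootstock, probably through wider infection. The evidence is thin, and sequencing both orientations would check it.

Wedge a healthy N. benthamiana shoot into decapitated tobacco that retains leaves and buds. Under insect-proof containment, heal for seven days, then inoculate two scion leaves. About five weeks later, sequence young, symptomatic rootstock leaves and culture the best.

Shoots sample those cells unevenly, apparently favoring uninfected ones. The edited fraction of plants is therefore about half the leaf frequency, so 60% suggests 30%. Complete knockouts are fewer still. Allowing one in seven, six knockouts require 6 ÷ (1/7) = 42 shoots on average. Book space for about 60, and genotype both homeologs in each.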